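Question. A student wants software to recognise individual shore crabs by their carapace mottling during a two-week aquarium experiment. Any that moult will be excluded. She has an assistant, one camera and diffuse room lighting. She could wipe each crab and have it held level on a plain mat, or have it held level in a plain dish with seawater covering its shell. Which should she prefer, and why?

Model answer. The markings to be recognised lie on a sculptured surface. A camera records brightness without recording its origin, so a groove can pass for a stripe and a glint for a pale spot. Because these features shift with the angle to the light, they weaken true matches. Because different individuals have similar relief, they can also strengthen false ones.

A carapace has grooves and granules that remain after wiping. Pictures on the mat may therefore confuse one crab with another, and the student could wrongly decide that the mottling is not distinctive enough.

Adult agile frogs present this difficulty even when dried and shaded. They match best when held under shallow water with the hind legs gently drawn back, because water suppresses gloss and relief shadows while restraint presents the markings consistently. A rigid shell needs only to be held at a repeatable angle. Whether water helps as much on shell as on skin remains to be checked.

She should provisionally choose the dish. Each crab should be rinsed separately, covered with clean seawater and held with fingers clear of the pattern. She should let the surface settle, photograph square to the shell without flash, and replace water containing grit or bubbles. Before committing, she should photograph known crabs both ways on separate days and query a catalogue of realistic size. If submersion helps, fewer true matches should fall below first place.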